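A kidney stone ground briefly by hand leaves coarse grit, and its culture may grow nothing. Living microbes probably remain locked in the pieces. Beating the stone to a slurry with metal beads can recover organisms that grinding misses.

A piece of catheter implanted under rodent skin can make an effective antibiotic seem useless. Tissue blocks the tube, probably sheltering the bacteria inside, so researchers split it lengthwise first. Whether the target must get out or the agent must get in, an enclosure can shrink the measured response.

**Exercise**

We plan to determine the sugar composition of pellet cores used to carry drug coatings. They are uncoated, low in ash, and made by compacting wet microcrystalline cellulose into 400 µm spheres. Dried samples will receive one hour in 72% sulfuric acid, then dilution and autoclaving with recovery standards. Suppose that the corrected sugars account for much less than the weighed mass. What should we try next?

**Solution**

The assay assumes that the inside of a dense body is as available as its surface. Each sphere resembles the stone in holding the target, and the acid resembles the antibiotic in having to reach it. Unreached cellulose would lower the glucan figure and make pure cores seem adulterated.

Some coarse, agglomerated cellulose powders do resist a one-hour swell, probably because acid penetrates slowly. They give considerably more glucose when milled and swollen for four hours. For pellets, this is a suspicion to test.

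Ball-mill and dry the cores, then swell 5 mg portions in 50 µL of acid for one and four hours at room temperature. Include unmilled cores and an easily hydrolysed powder. If access was limiting, glucose should rise while xylose and mannose hold steady. Falling xylose would indicate degradation. Resistant powder can still leave 6–7% unaccounted for, so check lignin and extractives before calling any remainder undissolved cellulose.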